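A sensor builder would assume that one temperature suffices for comparing aptamers, short DNA strands that bind a target. Yet their signal can vanish or reverse with temperature, probably because their folding changes. Any single test condition can conceal what a candidate does elsewhere.

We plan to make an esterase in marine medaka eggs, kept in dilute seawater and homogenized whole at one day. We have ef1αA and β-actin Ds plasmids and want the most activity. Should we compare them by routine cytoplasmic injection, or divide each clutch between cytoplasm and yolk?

Here the promoters are the aptamers, and injection site is the temperature. One site could hide the better producer. In Japanese medaka the promoters tie in cytoplasm, but ef1αA gives about 3.5 times as much in yolk, while β-actin gains nothing. For the marine species this is only a suspicion, so divide the clutches.

1. Mix each plasmid at 10 ng/µL with 100 ng/µL Ac transposase mRNA.
2. Inject 2–4 nL at each site in one-cell eggs, allowing a quarter more eggs for yolk losses.
3. Homogenize with the yolk at one day, and compare activity per egg injected.
4. Adopt ef1αA in yolk if its advantage carries over.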